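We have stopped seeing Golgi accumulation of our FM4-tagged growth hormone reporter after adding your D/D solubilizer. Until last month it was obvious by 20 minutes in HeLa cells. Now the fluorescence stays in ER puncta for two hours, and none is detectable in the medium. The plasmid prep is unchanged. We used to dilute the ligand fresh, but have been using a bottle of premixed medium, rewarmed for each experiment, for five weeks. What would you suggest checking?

My best bet is that the premixed medium no longer contains enough active solubilizer. Persistent ER puncta mean the FM4 aggregates aren't dissolving, and five weeks of storage and rewarming could have reduced the dose through degradation or adsorption. Discard the bottle after testing it and go back to diluting just before use.

I would check these in order:

1. Compare the old premix, freshly diluted ligand and vehicle on wells from one transfection. Use your previous working concentration, typically around 1 µM, and image at 0, 10, 20 and 60 minutes. If fresh ligand restores the Golgi signal, you have your answer.

2. If fresh dilution also fails, suspect the stock. Try an unopened vial at 0.5, 1 and 2 µM, and recheck the dilution calculation. Store it in small, tightly capped aliquots at −20 °C.

3. If new ligand works only in dim cells, expression has probably crept up, since large aggregates dissolve slowly. Halve the DNA and release 16 to 24 hours after transfection.

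4. If the puncta disperse into a smooth ER pattern but nothing reaches the Golgi, the ligand is working and export is the problem. Check that the medium on the stage is really at 37 °C and at the right pH. Repeatedly opened bicarbonate medium turns alkaline, so use a new bottle, with 20 mM HEPES if you image without CO2. If export still fails, thaw early passage cells and test for mycoplasma.

For the secretion readout, collect medium at 0, 1 and 2 hours in a small volume without phenol red, and keep the matching lysates. A blot or growth hormone ELISA will detect amounts that bulk fluorescence misses.

To keep the convenience of a premix, make a 2x solution in warm medium on the day and add an equal volume to the dish. This also mixes quickly and gives you a sharp time zero.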